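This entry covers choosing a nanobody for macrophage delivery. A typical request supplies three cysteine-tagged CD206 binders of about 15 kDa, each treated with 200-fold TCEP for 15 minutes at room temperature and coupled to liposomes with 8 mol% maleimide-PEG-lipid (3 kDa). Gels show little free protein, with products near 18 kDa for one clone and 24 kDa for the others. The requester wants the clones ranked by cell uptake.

Most people would go straight to cells, since every clone coupled well. That risks ranking how the clones tolerate TCEP, which can open a nanobody's buried disulfide and allow extra anchors.

1. Estimate anchors as (product mass − protein mass) / lipid mass. Here 18 kDa suggests one and 24 kDa suggests three, so the preparations are not yet comparable.
2. Repeat the reduction for 5 minutes at room temperature or 15 minutes on ice, then spin-desalt immediately. This favors freeing only the tag.
3. Use 4 mol% maleimide-PEG-lipid plus 4 mol% methoxy-PEG-lipid, which limits multiple capture at unchanged total PEG.
4. Couple at pH 7.4 for 2 hours at room temperature and overnight at 4 °C. Add 100-fold cysteine over maleimide to stop the reaction.
5. Run gels before dialysis so uncoupled protein remains visible. Adjust each clone until the 18 kDa band dominates, because disulfide stability varies.
6. Rank uptake at matched nanobody loading, using receptor-negative cells and free-nanobody competition to establish specificity. Include the original batches, since harm to binding from extra anchors is plausible but unproven.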